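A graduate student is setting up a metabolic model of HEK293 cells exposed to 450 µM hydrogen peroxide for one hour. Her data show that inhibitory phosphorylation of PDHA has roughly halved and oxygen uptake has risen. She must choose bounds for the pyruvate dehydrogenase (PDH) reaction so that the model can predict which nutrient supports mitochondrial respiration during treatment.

**Question 1. Should she force more flux through PDH?**

No. Its activity has probably declined. Peroxide can reversibly oxidize three cysteines on the DLAT subunit, inhibiting the complex despite PDHA dephosphorylation. Raising the lower bound would build glucose dependence into the prediction without evidence for it.

**Question 2. Which measurements should guide the bounds?**

She chiefly needs PDH activity per unit protein in treated and control mitochondria, prepared with phosphatase inhibitors and without reductants that could reverse the oxidation. The treated-to-control ratio estimates the change in capacity. To check relative flux in intact cells, she should supply carbon-13 glucose for five to ten minutes and calculate labeled citrate over labeled pyruvate. Findings conflict across laboratories, so she needs these checks before imposing a decrease either.

**Question 3. Which fuel probably explains the extra oxygen uptake?**

Glutamine is the likely source. She should compare treated and untreated respiration with and without a glutaminase inhibitor. If the peroxide-induced rise becomes a fall, her model should attribute the increase to glutamine use.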